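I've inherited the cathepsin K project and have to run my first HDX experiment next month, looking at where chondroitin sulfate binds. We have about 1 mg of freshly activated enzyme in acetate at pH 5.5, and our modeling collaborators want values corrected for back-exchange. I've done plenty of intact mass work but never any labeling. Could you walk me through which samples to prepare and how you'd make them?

You need four sets: undeuterated enzyme for peptide mapping, labeled enzyme alone, labeled enzyme with chondroitin sulfate, and a maximally deuterated control (maxD) for back-exchange correction. Active cathepsin K digests itself at pH 5.5, so deal with that now. Reserve a little for assays, treat the rest with a fivefold molar excess of E-64, confirm the 357 Da addition by intact mass, and freeze aliquots. Include that adduct in your peptide search, or you'll miss the catalytic cysteine peptide. Tell the modelers the active site is occupied.

Make 20 µM stocks with and without chondroitin 4-sulfate, preincubating for 30 minutes. Start with a size-defined preparation at fivefold molar excess, aiming for over 90% occupancy after dilution. Keep salt around 50 to 100 mM, since binding is electrostatic, and check for cloudiness. At roughly 1.5 µg per injection, you have plenty.

To label, dilute 3 µL into 27 µL of matching D2O buffer at pD 5.5 (meter reading 5.1) and 25 °C. Take triplicates at 30 seconds, 5 minutes, 30 minutes and 4 hours, adding an overnight point because exchange is slow at this pH. Quench with an equal volume of ice-cold 4 M guanidine, 0.4 M TCEP and 200 mM glycine, adjusted so the mixture reaches pH 2.5. Hold for two minutes on ice, then inject onto the pepsin column. Make the undeuterated samples identically in H2O, and run them first to check coverage.

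For the maxD, dry some inhibited enzyme and redissolve it in 6 M deuterated guanidine with 10 mM TCEP at pD 5.5, also at 90% D2O. Assay for residual activity first, since any active enzyme may cut its unfolding neighbors even in guanidine, removing peptides you need for correction. Compare four hours with overnight at 37 °C to confirm uptake has plateaued. Run it alongside the time course, adjusting the quench to match final guanidine. If recovery is poor, deuterate a peptic digest instead.

Test digestion of the complex beforehand too, since chondroitin sulfate can reduce recovery and foul columns. If it does, use less or try shorter chains. It can also oligomerize cathepsin K, so some protection may reflect protein contacts.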